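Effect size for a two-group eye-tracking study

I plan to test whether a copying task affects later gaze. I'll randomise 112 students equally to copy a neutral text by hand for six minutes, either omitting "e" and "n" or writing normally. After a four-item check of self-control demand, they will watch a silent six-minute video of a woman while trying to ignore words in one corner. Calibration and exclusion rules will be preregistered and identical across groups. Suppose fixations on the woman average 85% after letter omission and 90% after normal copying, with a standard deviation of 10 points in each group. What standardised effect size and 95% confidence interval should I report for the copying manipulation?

Let's follow a student through the session. For six minutes she either copies normally or keeps stopping herself from writing two very common letters. She answers four questions, settles at the tracker, and then spends six minutes trying to ignore the corner words. Could the effect fade before we measure it? Some might, particularly if calibration drags on, but the check is brief and both groups follow the same procedure. Fading would shrink the gap, and the gap we have is the one present during the video, which is what we set out to measure.

She may also arrive at the video irritated or discouraged, so we should consider whether mood is moving her eyes. It could contribute, and the demand check would not rule it out. But any such mood change was caused by her randomly assigned task, making it part of that task's effect. Even if mood explained all five points, our effect size for the manipulation would be the same. It would matter only if we claimed that depleted self-control was the mechanism.

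Now we can do the arithmetic. The difference, omission minus normal copying, is 85 − 90 = −5 points, and the pooled standard deviation is 10, giving d = −0.50. With 56 per group, its standard error is approximately the square root of (1/56 + 1/56 + 0.25/224), or 0.192. Multiplying by 1.96 gives a margin of about 0.38.

We should report Cohen's d = −0.50, with a 95% confidence interval of about −0.88 to −0.12, stating that the negative sign means a smaller share of fixations on the woman after letter omission. Hedges' correction leaves it at −0.50 to two decimals. Alongside it we can give the raw difference of −5 percentage points (95% interval −8.7 to −1.3), with t(110) = −2.65 and p ≈ 0.009, assuming all 112 students are analysed.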